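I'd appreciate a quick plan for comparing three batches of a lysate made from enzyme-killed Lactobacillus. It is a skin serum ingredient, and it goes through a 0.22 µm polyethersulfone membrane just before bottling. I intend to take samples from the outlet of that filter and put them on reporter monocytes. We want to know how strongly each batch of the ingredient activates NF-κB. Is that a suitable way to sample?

Yes. Filtering can mislead when the question concerns unfiltered material, as with supernatant from Pseudomonas aeruginosa killed by GRC-ML07, which loses its NF-κB activity at that step. Your ingredient is bottled and used filtered, so anything the membrane holds back is also absent from the product.

Confirm sterility by plating, then add 20 µL from each batch to 50,000 monocytes in 180 µL. Include vehicle and enzyme-only controls, and read signal and viability at 20 hours. Go ahead and compare the batches using your outlet samples.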